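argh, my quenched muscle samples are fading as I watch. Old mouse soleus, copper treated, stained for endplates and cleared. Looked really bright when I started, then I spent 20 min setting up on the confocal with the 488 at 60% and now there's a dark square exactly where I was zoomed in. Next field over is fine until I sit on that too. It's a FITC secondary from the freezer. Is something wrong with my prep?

Your prep is probably fine. A dark square matching the scan area is photobleaching, and FITC bleaches very quickly, especially at 60% power with the zoom concentrating the light. Copper would dim the whole sample, so it doesn't explain this. Those squares won't recover, but the rest is usable.

For today, start the 488 at about 1 to 2% and raise the detector gain before adding power. Find and focus using transmitted light or fast 512 by 512 scans, set up on an area you've already sacrificed, and stop live scanning whenever you aren't looking. Then move to a fresh field and take the stack once, with little averaging. Opening the pinhole to 1.5 to 2 Airy units helps if you can spare some axial resolution. Leave previously exposed areas, including the tissue above and below them, out of intensity measurements.

Next time, use an Alexa Fluor 647 or 568 secondary, which will last better and avoid much of old muscle's green autofluorescence. Alexa Fluor 488 is the straight swap if you need green. If you only want the acetylcholine receptors, labeled alpha-bungarotoxin at about 1 to 2 µg/mL before clearing is simpler and penetrates well.

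If it still fades fast at low power and your mountant is aqueous, check its pH, since FITC is brightest around 8 to 8.5.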